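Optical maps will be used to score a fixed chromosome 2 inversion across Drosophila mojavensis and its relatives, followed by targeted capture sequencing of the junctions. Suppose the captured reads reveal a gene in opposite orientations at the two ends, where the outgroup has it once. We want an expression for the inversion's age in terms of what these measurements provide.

Bracket the age using the species that share the inversion. It normally arises after they split from the closest noncarrier, at time S, and before their common ancestor, at time A, so A ≤ age ≤ S.

Copies duplicated T million years ago each change at rate r = 0.0111 per site per million years, giving synonymous divergence K = 2rT. If the inversion splits them d million years later, K/(2r) = age + d. In Drosophila, d can be positive despite a single outgroup copy, on the evidence of just one gene pair's synonymous sites.

Report A to S, and use K/(2r) as the working age only when it falls between them.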